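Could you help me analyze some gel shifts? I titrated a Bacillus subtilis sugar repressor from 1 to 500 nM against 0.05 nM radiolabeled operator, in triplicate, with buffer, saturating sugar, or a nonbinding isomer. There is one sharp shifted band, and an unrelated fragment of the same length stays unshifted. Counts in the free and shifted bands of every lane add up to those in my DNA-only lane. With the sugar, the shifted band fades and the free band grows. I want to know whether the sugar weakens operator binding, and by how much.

Use free probe to calculate the fraction bound, and fit ordinary binding curves to the gels you already have.

Free probe misleads when protein and DNA form aggregates that stick in the wells or are lost before loading, because a ligand can then free DNA just by keeping things soluble. Your two bands account for all the input in every lane, so there is no such pool. The probe you gain comes from the complex, and the unrelated fragment shows that this complex is specific.

1. Subtract local background from each band, using an exposure that does not saturate the detector.

2. Divide the free counts in each lane by the counts in that gel's DNA-only lane to get F. The fraction bound is 1 − F.

3. Fit each titration to fraction bound = P/(Kd + P), where P is the repressor concentration. Total protein can stand in for free protein provided that Kd is well above your 0.05 nM probe. State whether P refers to monomers or oligomers.

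4. Check that the curves approach saturation. If the sugar curve never reaches half bound, report its Kd as greater than 500 nM and treat the fold change as a lower limit.

5. For each replicate, divide Kd with sugar by Kd with buffer, and do the same for the isomer. Average the logarithms of the ratios, calculate confidence intervals, and convert back to fold changes.

6. Conclude that the sugar weakens binding if its effect clearly exceeds both the replicate uncertainty and any effect of the isomer.

Report the three Kd values and the fold changes alongside a representative gel, giving the buffer and temperature. You do not need another assay to answer this question.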